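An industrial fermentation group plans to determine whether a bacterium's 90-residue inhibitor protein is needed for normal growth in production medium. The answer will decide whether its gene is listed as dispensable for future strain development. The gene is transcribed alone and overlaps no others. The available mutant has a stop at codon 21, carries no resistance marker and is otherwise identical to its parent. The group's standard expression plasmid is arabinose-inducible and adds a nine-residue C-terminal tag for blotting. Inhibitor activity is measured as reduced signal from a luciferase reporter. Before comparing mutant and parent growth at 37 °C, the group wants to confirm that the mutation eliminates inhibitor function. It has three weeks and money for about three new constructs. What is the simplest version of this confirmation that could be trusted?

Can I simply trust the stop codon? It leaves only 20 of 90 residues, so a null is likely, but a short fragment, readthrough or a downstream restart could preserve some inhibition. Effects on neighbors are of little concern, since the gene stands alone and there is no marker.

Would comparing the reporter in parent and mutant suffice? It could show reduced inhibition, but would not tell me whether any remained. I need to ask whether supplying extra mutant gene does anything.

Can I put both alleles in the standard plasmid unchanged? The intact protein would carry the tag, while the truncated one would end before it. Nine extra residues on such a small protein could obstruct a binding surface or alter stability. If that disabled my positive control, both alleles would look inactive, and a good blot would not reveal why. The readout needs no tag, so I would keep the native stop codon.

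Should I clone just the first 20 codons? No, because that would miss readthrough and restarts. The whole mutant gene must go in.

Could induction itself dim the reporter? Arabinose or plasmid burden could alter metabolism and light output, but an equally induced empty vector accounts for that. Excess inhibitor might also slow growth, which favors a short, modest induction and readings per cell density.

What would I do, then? That depends on the host, so would empty vector in the existing mutant really mean no inhibitor? Its chromosome can still make the very peptide I am asking about. If that peptide already exerts its full effect, extra copies would change nothing, and an active allele would resemble empty vector. I need a host that makes none of it.

Since the gene is transcribed alone and overlaps nothing, a clean deletion should be straightforward. I would spend one construct on that and two on the intact gene and the exact stop allele, both untagged. Three weeks is tight but plausible if allelic exchange is routine. In the deletion carrying the reporter, I would compare both plasmids with empty vector, using three independent cultures each at 37 °C, identically induced without glucose.

The test counts only if the intact gene clearly lowers the signal. If the stop allele then matches empty vector, I would accept it as null within the assay's sensitivity. If it also lowers the signal, the growth comparison must use the deletion. I am fairly confident that this separates the two possibilities, which the fragment's length alone cannot do.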